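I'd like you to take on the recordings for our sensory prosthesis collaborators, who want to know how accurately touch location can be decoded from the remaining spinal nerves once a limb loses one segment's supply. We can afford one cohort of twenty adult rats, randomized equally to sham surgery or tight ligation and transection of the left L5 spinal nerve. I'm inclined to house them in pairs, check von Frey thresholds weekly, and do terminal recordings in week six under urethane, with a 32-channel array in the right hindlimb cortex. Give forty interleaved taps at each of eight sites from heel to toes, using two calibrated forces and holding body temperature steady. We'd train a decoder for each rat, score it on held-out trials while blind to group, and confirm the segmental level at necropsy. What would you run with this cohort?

To credit decoding to the remaining nerves, I need L5 to be disconnected when I record. What shows that it still is after six weeks? Neither withdrawal thresholds nor the correct level at necropsy does, and axons growing a few millimetres a day have time to reach the foot.

Reasoning only makes that a suspicion. Experimental evidence, though limited, indicates that L5 fibres can grow around an intact ligature, rejoin the sciatic nerve and carry heel touch within about a month. The extent may vary with surgical technique, but I risk overstating what spared nerves provide.

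I'll keep the cohort and schedule, and cut the left L5 dorsal root during the terminal session in both groups, which blocks its input whatever route regrowth took. Since cutting may alter central excitability, I'll run the taps before and after with the array unmoved. Lost heel responses in ligated rats would suggest reconnection. Our collaborators will get the held-out, post-cut accuracy as the estimate for the remaining nerves.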